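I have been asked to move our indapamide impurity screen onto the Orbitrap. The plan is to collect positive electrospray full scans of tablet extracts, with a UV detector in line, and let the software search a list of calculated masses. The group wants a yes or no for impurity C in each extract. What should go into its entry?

My first instinct is 149.1073, the [M+H]⁺, but that alone could give me a false no. Impurity C can show up mostly at 147.0917, which is 2.01565 lower. That is known from a Q-TOF with water, acetonitrile and 0.1% formic acid and isn't established for an Orbitrap, but another trace is free, so both masses go in.

I'll dissolve the standard just before injection and acquire a full scan at low collision energy. Then I'll extract each mass at ±0.003 Da and lay both over the UV.

Our resolving power won't settle identity. Protonated 2-methylindol-1-amine, another degradant, is also C9H11N2⁺ at 147.0917. Every hit must match my standard's retention time, and I'll check separation from the aminoindole if we have any.

If 147.0917 is missing or elutes away from the main UV peak, I'll measure 149.1073. If it appears alone, I'll use it after verifying the standard by NMR or against a new lot. If both follow the UV peak, I'll try 147.0917 first and keep whichever gives better reproducible signal-to-noise in spiked tablet extract.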